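An enzymologist naturally assumes that extra iron can only help an iron-dependent enzyme. Yet if the product contains an oxygen–oxygen bond, the supplement can replace it with an isomer, probably by breaking that bond, and the enzyme is credited with the wrong reaction.

Similarly, PCR of the plant messenger RNA bZIP60 can give a small peak of the spliced size from wholly unspliced template, probably because hairpins disturb copying. In both cases, the assay makes a molecule that is then attributed to biology.

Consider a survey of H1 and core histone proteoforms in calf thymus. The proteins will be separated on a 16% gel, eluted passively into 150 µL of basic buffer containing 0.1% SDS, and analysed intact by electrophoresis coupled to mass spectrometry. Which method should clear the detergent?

The standard choice, acetone, is another supposed helper that can react, and reactive helpers divert real molecules into convincing impostors. Like the iron, it alters what is being identified, probably after condensing under basic conditions. Like the false spliced peak, the resulting +98 Da satellites invite a biological explanation, so diversity is overstated. Separately, H1 may go undetected.

Since chilling and shorter incubation do not reliably prevent this, precipitate with about 25% trichloroacetic acid, which preserves H1 and leaves a soluble pellet. Add 50 µL of 100% (w/v) stock dropwise, hold on ice for 30 minutes, and spin at 10,000 × g for 10 minutes. Reserve cold acetone for two brief washes of the acidified pellet.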